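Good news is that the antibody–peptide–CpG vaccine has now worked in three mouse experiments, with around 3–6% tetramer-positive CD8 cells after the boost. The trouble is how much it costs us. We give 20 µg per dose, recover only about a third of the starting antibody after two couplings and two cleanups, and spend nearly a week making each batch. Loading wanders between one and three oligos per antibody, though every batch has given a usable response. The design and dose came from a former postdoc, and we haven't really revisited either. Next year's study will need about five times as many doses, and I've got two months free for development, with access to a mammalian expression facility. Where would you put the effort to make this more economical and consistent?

I'd put the first effort into dose, because if 4 or 5 µg works, your present output nearly covers next year.

1. Start a mouse titration now with one batch at 20, 5 and 1.5 µg, about five mice per group. Lowering the dose also lowers CpG, so include a low dose supplemented with free CpG.
2. In the same experiment, test antibody–peptide simply mixed with 10–25 µg of CpG. If that matches the conjugate, and linked delivery isn't the study's point, you can drop the oligo coupling, at the price of more systemic stimulation.
3. Meanwhile, have the facility express the peptide as a heavy chain C-terminal fusion. That fixes antigen loading and removes one coupling and cleanup. Pilot it first, since some epitopes spoil secretion.
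4. Use month two to compare the simplest candidate with your current vaccine, using killing or tumour protection as well as tetramers. Then make one large lot and freeze single-use aliquots, after checking that it survives thawing.

I wouldn't chase the loading, since one to three oligos has always worked. Site-specific attachment is worthwhile only if loading matters at the lower dose.

If the fusion fails, keep your chemistry, make larger batches and measure recovery at each step to find the loss. Use a BCA assay, because CpG inflates A280.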